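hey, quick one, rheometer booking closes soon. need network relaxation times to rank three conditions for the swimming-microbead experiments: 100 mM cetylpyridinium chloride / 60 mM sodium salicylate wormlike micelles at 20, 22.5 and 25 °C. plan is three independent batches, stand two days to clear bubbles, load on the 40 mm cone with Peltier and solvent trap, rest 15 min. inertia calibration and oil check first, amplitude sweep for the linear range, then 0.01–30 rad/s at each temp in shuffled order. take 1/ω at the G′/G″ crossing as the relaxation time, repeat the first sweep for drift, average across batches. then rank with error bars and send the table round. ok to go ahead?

Taking the inverse crossover frequency as a relaxation time works best when one relaxation mode dominates. At 100 mM cetylpyridinium chloride and 60 mM salicylate, the entangled micelles break and recombine much faster than they escape their entanglements, giving nearly single-mode Maxwell behaviour. The crossing is therefore meaningful, and with frequency in rad/s, no factor of 2π is needed.

The crossing must also fall inside the sweep. As a rough estimate, relaxation takes one to ten seconds at these temperatures, placing it around 0.1 to 1 rad/s, comfortably within range. A plateau modulus of roughly tens of pascals should give ample torque there on a 40 mm cone. Inertia and faster relaxation modes matter mainly at higher frequencies, while the amplitude sweep guards against nonlinear flow.

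A five-degree span might seem too narrow for ranking, but micellar length and breaking time both fall steeply with warming. Each step should shorten relaxation by roughly tens of percent, which Peltier control ought to resolve. The thin sample equilibrates quickly, and the 15-minute rest is many relaxation times, so loading stresses should have decayed.

Evaporation deserves thought because one cycle at 0.01 rad/s takes about ten minutes, making the runs long. However, the solvent trap limits drying, shuffling keeps it from consistently tracking temperature, and the repeated sweep would expose drift. Two days of standing addresses trapped bubbles.

None of these risks is likely to distort the ranking, so go ahead as planned. Confidence is high that the method will give usable relaxation times, most likely longest at 20 °C and shortest at 25 °C.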